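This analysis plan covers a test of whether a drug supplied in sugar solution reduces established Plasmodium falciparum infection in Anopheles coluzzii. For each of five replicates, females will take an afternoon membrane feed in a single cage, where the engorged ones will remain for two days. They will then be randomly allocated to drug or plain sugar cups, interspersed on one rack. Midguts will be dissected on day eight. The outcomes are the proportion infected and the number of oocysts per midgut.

Oocyst counts depend partly on the light that mosquitoes experience around their infectious meal. Darkness from a few hours beforehand until the next morning tends to increase prevalence and intensity, and neither simultaneous feeding nor selection of engorged females reliably removes the effect. It biases a comparison when the groups are lit differently during that period.

In this design, the groups are formed at random two days after feeding in one cage, and they then share a rack. Their lighting history does not differ systematically, so the standard analysis will be used without a lighting term.

Infection status will be analysed with a binomial mixed model and oocyst counts with a negative binomial mixed model, adding zero inflation if needed. Drug will be a fixed effect, and feed and cup will be random effects. The drug effect will also be inspected within each feed.

Efficacy will be calculated for both outcomes as 100 × (1 − treated/control). Control values will be reported against benchmarks of at least 50% prevalence and five oocysts per midgut.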